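Anyone classifying receptor variants would assume that an easily transfected cell is a fair testing ground. Yet a BMPR2 variant that fails elsewhere can look normal in a protein-production line, possibly because those cells fold it better. Controls that cannot bind ligand fail everywhere, and so give no warning.

In Vibrio fischeri, removing a polysaccharide gene for easier handling can make a nearly ineffective regulator look like a repressor. The reason is unknown, and sharing the deletion between strains doesn't help. In both cases, the workhorse shapes the answer while the controls look reassuring.

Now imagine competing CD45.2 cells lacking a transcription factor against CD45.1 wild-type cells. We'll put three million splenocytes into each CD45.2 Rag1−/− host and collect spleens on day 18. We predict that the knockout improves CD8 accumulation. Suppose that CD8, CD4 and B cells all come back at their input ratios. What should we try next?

Ask who established that a tie means no effect. We picked our competitor for convenience, like that cell line and that bacterium, and such stocks can be unusual in just one readout. Here it happens to be CD8 cells. Between two wild types in these hosts, CD45.1 can lead two- to tenfold, without known cause, while CD4 and B cells tie. Our knockout may have overcome a handicap, and we would be abandoning a real advantage.

Neither a CD8 tie nor a CD8 deficit can be interpreted without a wild-type baseline. Repeat with an added group receiving CD45.2 littermate cells, keeping competitor, hosts, sex, dose and day identical. If littermates fall fourfold while knockouts hold even, estimate a fourfold benefit. Then swap the markers, and a true benefit should follow the genotype.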